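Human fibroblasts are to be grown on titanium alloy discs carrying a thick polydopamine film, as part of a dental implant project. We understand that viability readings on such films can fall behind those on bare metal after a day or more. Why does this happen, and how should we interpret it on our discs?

The decrease is known for fibroblasts and for titanium alloy. Slower division leaves fewer cells, each about as active as usual. Why division slows is unsettled: firmer adhesion may redirect energy into local movement, or surface chemistry and changed protein adsorption may be responsible. The full pattern, with stronger attachment and an initially higher signal, is established for human marrow mesenchymal stem cells on plastic. Laboratories report differing results, so test your discs.

1. Seed coated and bare discs sparsely, and read at 6, 24 and 72 hours, because one time point can mislead.
2. Subtract cell-free disc blanks and divide by the same hour's bare-disc value, to isolate the coating's effect.
3. Measure DNA content to distinguish fewer cells from less active ones.
4. When both measures end low, use EdU and a dead-cell stain to confirm slow division. When only signal does, investigate interference or metabolism. When neither does, you have no deficit.

Where the fibroblasts must multiply, start with a thinner film or a collagen overlay, and run it through these same steps.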